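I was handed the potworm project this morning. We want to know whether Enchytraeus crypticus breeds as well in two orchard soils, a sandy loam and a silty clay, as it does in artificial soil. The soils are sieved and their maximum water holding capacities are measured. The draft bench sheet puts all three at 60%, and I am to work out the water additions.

What these animals experience is suction, so I should equalize that. At 60%, a fine soil can sit around −1,600 hPa, and I could mistake drought for poor habitat. I'll measure retention curves with a suction table and pressure plate, then wet each soil to the suction of our artificial soil at 55%, probably near −40 hPa (pF 1.6). The orchard soils may need 65–80% of capacity. That target is borrowed from earthworm testing and isn't a proven optimum, so I'll first check that potworms breed well at it.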